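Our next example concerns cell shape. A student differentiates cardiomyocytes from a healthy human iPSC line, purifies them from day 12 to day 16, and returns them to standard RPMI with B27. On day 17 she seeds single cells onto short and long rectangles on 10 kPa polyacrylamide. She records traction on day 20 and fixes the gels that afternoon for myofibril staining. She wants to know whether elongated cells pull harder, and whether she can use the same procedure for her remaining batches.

Restoring glucose after purification is the usual practice, and its weakness appears when single cells must last for weeks on gels. They start out larger and stronger, then tend to fade and die sooner, most noticeably on stiff substrates. For an experiment running to day 40, we would therefore keep them in the glucose-free lactate medium used for purification. Laboratories disagree about that benefit, so you should check it by running both media for the full duration at each stiffness.

Now look at her calendar. She measures once, on day 20, and fixes the cells. The later decline has no opportunity to affect her answer. Standard glucose medium is adequate, and she should carry on with it.

She should feed both shapes identically, pace at 1 Hz, and confirm that the cells follow the stimulus. Because forces are roughly lognormal, she should take their logarithms, average them, and exponentiate to get a geometric mean for each shape. Comparing those means within each differentiation batch will tell her whether elongated cells consistently pull harder.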